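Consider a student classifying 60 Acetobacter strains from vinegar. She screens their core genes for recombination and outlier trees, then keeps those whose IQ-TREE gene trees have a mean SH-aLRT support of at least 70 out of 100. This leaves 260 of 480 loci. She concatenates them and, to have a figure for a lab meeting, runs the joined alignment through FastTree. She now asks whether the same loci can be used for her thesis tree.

They can. The question to ask in any workflow that mixes these programs is which one supplied the numbers used to choose loci. Trouble arises when FastTree scores the individual genes and an IQ-TREE threshold is left in force. Its SH-like supports run so much higher that the threshold may exclude very little.

Here, FastTree entered only after selection was complete. Every locus was judged on IQ-TREE's SH-aLRT against a reasonable threshold, equivalent to 0.7 on a 0–1 scale. Drawing a preview afterwards cannot alter those decisions, and no new threshold is required.

The student should finish in the usual way. She analyses the 260 concatenated loci in IQ-TREE, with model selection and several independent searches, and takes her final support values from that analysis. She then repeats it with all 480 screened loci to learn whether selection changes any relationships, since a filtered matrix is not necessarily more accurate. Her thesis records the scoring program, models and threshold, along with the retention of about 54%.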